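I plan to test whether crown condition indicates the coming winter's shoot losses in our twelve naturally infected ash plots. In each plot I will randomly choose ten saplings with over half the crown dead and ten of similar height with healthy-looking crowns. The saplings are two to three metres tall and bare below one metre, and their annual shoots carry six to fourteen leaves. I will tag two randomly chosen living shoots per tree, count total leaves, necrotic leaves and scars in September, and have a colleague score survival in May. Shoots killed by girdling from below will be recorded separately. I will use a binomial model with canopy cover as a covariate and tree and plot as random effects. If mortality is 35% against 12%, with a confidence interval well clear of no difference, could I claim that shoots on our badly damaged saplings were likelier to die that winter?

Your claim compares the fate of living shoots on two kinds of sapling, so the first thing that matters is whether those shoots are fairly chosen. Picking trees and shoots at random prevents you from favouring sickly ones, and tagging only living shoots means that the old damage used to classify a tree is not counted again as new loss. Both groups occur in every plot, with similar heights and an adjustment for canopy cover, so a few damp or shaded sites are unlikely to produce the contrast.

Are the shoots themselves comparable? Badly damaged ash often resprouts from the base, and long, leafy sprouts close to the infected litter could fare quite differently from crown shoots. But your saplings are bare below a metre, and six to fourteen leaves suggests ordinary annual growth. Some tagged shoots may still be regrowth higher up, which could help explain a difference, but they would be a fair sample of what those trees carry. Counting scars also keeps early leaf fall from making an affected shoot look healthy in September.

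A shoot can die because an older lesion girdles the branch beneath it, and that is probably commoner on damaged trees. This would matter greatly if you attributed the excess to new infections through the leaves, or to inherited susceptibility. You are claiming only that the shoots were likelier to die, which holds by either route, and your separate record will show how much girdling contributed. As for independence, two shoots on one tree may share a fate, but your random effects allow for that, and 480 shoots on 240 trees provide good replication.

So yes, with 35% against 12% and an interval well clear of no difference, you could confidently say that shoots on your badly damaged saplings were likelier to die that winter. The roughly threefold size would be less certain than the direction, and your wording already confines the finding to these trees and that season. I would run the study as planned.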